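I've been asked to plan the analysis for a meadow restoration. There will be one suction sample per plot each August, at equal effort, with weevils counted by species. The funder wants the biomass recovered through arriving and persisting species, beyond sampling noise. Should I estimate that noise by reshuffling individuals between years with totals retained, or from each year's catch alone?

The first option makes its benchmark out of both ends of the recovery. A benchmark that already includes an effect will cancel it, whichever way the effect runs. If every weevil species doubles, my shuffled later samples will be twice as large too, and the expected excess will be nil. Real arrivals would also be mixed into the baseline. I'd be telling the funder that a successful restoration had achieved little.

So I'll work within catches. I'll divide each one's individuals randomly into A and B, with A's size a Poisson draw averaging half the count. Partitioning A against B and B against A gives my zero-year point. Between years I'll compare those same halves, A with A and B with B, and look for gains rising above that point, reported per half-sample.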